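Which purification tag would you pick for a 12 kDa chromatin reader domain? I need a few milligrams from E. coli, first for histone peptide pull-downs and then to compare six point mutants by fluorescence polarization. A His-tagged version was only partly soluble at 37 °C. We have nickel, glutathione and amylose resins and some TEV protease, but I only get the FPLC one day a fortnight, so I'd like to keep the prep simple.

I'd use GST with a TEV site. It often improves solubility, gives adequate purity in one gravity column, and is convenient for pull-downs. Because GST dimerises and can inflate apparent affinity, I'd remove it for fluorescence polarization.

1. Grow 1 to 2 litres of BL21(DE3) to an OD600 of about 0.6, cool, and induce with 0.2 mM IPTG overnight at 18 °C. Add 50 to 100 µM zinc sulfate if it is a PHD or other zinc finger.
2. Lyse in 50 mM Tris pH 7.5, 300 mM NaCl and 1 mM DTT with protease inhibitors and nuclease. Avoid EDTA for zinc fingers.
3. Bind to about 2 mL of glutathione resin for an hour or two at 4 °C. Include a 0.5 to 1 M NaCl wash to remove DNA.
4. Elute a portion with 10 to 20 mM glutathione, readjusted to pH 8, for pull-downs. Use GST alone as the negative control.
5. Cleave the rest on the resin overnight at 4 °C with roughly 1:50 TEV by mass. Collect the flow-through, remove the TEV on nickel if it is His-tagged, and dialyse into assay buffer.

The domain is only about a third of the fusion's mass, so scale accordingly. Test the wild-type titration first, since histone peptide binding is often micromolar and saturation can take a lot of protein. Then prepare all six mutants alongside wild type, and use your FPLC day for analytical gel filtration so you don't mistake aggregation for lost binding.

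It's also worth trying your existing His construct at 18 °C while you clone. Partial solubility at 37 °C is encouraging, and if cooling gives you enough, it is the simpler route, with no cleavage needed and anti-His detection for pull-downs. If both give poor yields, use His-MBP with a TEV site, and revisit the domain boundaries if it precipitates after cleavage.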